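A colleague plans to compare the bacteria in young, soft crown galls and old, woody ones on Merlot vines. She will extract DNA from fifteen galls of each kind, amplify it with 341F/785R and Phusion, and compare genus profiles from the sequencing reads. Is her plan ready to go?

Not yet, because nearly every read would be grapevine. A reverse primer mismatching chloroplast at its 3′-terminal base removes almost all chloroplast reads, although mitochondria still amplify. Phusion can excise that base, so she should use non-proofreading Taq or link the last two bases with one phosphorothioate bond. These measures work elsewhere but are unproven for chloroplast, and the primer's grapevine success with a proofreading mix remains unexplained. Because labs see different outcomes, she should check coverage, compare both pairs on three extracts and a blank, and switch if chloroplast nearly vanishes.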